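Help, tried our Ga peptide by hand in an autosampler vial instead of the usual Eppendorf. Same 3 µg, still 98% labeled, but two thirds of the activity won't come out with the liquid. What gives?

Most likely your peptide is sticking to the vial, assuming it's ordinary glass. Glass has negatively charged silanol groups that hold on to peptides, especially basic ones. Peptides with hydrophobic residues can stick too, even when the tracer is very hydrophilic overall. With only 3 µg present, losing 2 µg or more to the wall is easy. The 98% describes only the liquid you sampled, so it says nothing about what stayed behind.

The other candidate is hydrolyzed gallium on the wall, which is more likely if the pH crept above about 4.5 or you changed the ratio of buffer to eluate. You can tell them apart in ten minutes while the vial is still hot:

1. Remove the cap and measure it separately, and check for droplets under the shoulder. This rules out trapped liquid or activity on the septum.
2. Spot some reaction mixture on pH paper. For a DOTA peptide, it should be about 3.5 to 4.
3. Rinse with 200 µL of 50% ethanol in saline, then measure the rinse and the vial. If the activity comes off and runs as product on HPLC or TLC, it was adsorbed peptide.
4. If it stays, try 0.1 M HCl and analyze that rinse too. Acid can release both a basic peptide and hydrolyzed gallium, so look at whether it runs as product or free gallium.

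For the next run, go back to the Eppendorf, ideally a low-binding one, with your usual volumes. If you need the autosampler format, use a polypropylene vial. If it has to be glass, use a silanized vial and count it after emptying, since some loss may remain. You can also include about 10% ethanol or 0.05% polysorbate, or raise the peptide to 10 to 20 µg so the wall takes a smaller share. The lower molar activity need not hurt uptake, but check that for your tracer. If it turned out to be gallium, correct the pH and have the peptide in the buffer before adding eluate.

Before using what you recovered, run iTLC in 1 M ammonium acetate and methanol (1:1), where most peptides migrate and colloid stays at the origin. Citrate strips leave both at the origin, so colloid can pass as product. Use polypropylene for your HPLC samples too, since they can suffer the same loss.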